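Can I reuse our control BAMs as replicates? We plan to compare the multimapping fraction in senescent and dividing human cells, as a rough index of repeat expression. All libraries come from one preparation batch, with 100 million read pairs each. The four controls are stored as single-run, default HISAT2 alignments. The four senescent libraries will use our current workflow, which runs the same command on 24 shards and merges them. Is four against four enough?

**Best answer:** Before counting replicates, notice that your groups differ in how much data any one process gets to see. If an algorithm adapts to what it has already read, partitioning its input can shift its output systematically. Replication doesn't average away a shift that is shared by a whole group.

HISAT2 adapts by keeping the splice sites it finds, so each shard works from a shorter list. Those sites seem mainly to give reads additional places to align. Whatever the exact mechanism, sharding moves some reads from the multimapped category to the unique one. At your scale, expect unique reads to rise by 1–2%, which is a much larger proportional loss from the small multimapped pool. Your senescent index would be pushed down, hiding a real increase or suggesting a false decrease.

You can reuse the controls if you also align the senescent libraries unsplit, one multithreaded process each. If you must shard, realign all eight with the same small number of processes, and compare one control with its stored BAM. Look at unique reads and secondary alignments, since an alignment rate that moves by under 0.1 point will falsely reassure you. Then estimate the variance from those matched alignments to decide whether four per group is enough.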